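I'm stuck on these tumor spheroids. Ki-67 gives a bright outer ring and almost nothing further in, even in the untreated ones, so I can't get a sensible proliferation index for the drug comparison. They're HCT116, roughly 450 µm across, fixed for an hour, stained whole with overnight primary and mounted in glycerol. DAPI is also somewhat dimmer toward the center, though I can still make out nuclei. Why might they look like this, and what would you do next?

My best bet is poor antibody penetration, since overnight is short for a 450 µm spheroid. Some of the ring is probably real, because HCT116 spheroids this size develop a quiescent core. The dimmer DAPI suggests that light scattering contributes too.

To distinguish these, cut 10 µm cryosections through the middle of a few untreated spheroids and stain after citrate retrieval. If Ki-67 extends further inward, the problem is technical. If the same ring persists, it is biological.

For the next whole mounts:

1. Keep the one-hour fixation, then permeabilize and block overnight in 0.5% Triton with 5% serum.
2. Give the primary three days and the secondary two, rocking at room temperature with 0.2% Triton and 0.02% azide. Wash for a day after each.
3. Use a far-red secondary, clear overnight in fructose-glycerol, and mount with a spacer.
4. Stain a few for a ubiquitous nuclear protein such as lamin B1. DAPI is small and cannot prove that antibodies reach the center.

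For the drug comparison, I'd use central sections from about ten spheroids per condition in each of three experiments. Score the Ki-67 positive fraction against distance from the surface, since a drug that shrinks spheroids also changes the proportion of rim to core.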